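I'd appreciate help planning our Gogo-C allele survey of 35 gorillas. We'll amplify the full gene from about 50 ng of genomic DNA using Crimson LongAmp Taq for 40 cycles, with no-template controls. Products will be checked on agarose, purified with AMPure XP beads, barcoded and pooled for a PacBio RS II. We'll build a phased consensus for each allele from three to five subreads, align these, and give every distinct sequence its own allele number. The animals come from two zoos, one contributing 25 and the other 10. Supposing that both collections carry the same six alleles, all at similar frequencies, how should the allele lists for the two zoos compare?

Let's start with what is in the animals. We have 50 gene copies from one zoo and 20 from the other. With six equally common alleles, the chance of missing a given one among 20 copies is (5/6) to the twentieth power, or about 3%. With accurate sequences, we'd usually find all six in both zoos.

Now let's see how accurate ours would be. An RS II subread has roughly 10 to 15% error, mostly insertions and deletions. Combining three to five might bring us to around 97 to 99% accuracy. Across a gene of roughly 3 to 4 kb, that leaves dozens of errors per consensus. Even at 99.9%, we'd expect three or four, and only a few percent of sequences would be perfect. Since one difference earns a new number, almost every consensus becomes a new allele.

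We also have 40 PCR cycles, which introduce substitutions and can create chimeras between an animal's two alleles. Subreads from the same molecule all share those mistakes. This is probably the smaller problem, but neither the gel nor the no-template controls will reveal it.

So our lists will track the number of animals. About five in six should be heterozygous, giving us roughly 46 to 50 apparent alleles in the larger zoo and 18 to 20 in the smaller, depending on whether we split homozygotes too. Almost none will be shared, and the larger collection will falsely look about two and a half times as diverse.

To recover the real six, we should build each consensus from many independent molecules, aiming for around 100 reads per allele, with clustering, chimera removal and polishing. We should also use a high-fidelity polymerase with fewer cycles, and number a new allele only after confirming it in a second animal or an independent PCR.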